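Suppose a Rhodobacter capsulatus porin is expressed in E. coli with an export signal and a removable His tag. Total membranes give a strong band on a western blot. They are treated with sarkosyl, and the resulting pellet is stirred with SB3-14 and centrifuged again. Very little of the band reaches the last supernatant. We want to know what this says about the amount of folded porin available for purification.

Let T be the porin in total membranes, r the fraction remaining after the sarkosyl wash, and e the fraction of that remainder dissolved by SB3-14. The observed signal is S = T × r × e.

Extracting untreated membranes would instead give D = T × d, where d is their extractable fraction. Reading low S as misfolding assumes that r is near one and e equals d. But sarkosyl can leave a porin insoluble, making e far smaller than d. S alone cannot reveal this.

We must therefore measure D. Split the membranes equally, pretreat one portion, extract both with 1% SB3-14, and spin at 100,000 × g for an hour. Blot equivalent amounts of every fraction, using the wash to estimate r. Then e/d = S/(r × D).

A ratio well below one favours direct extraction. Good recovery by both routes favours keeping sarkosyl. The effect's mechanism and frequency are unknown, so measure it for each porin.

None of these terms measures folding, which requires checks after purification. Nor do they cover cleavage: SB3-14 can inactivate TEV, so test 5% Elugent alongside it.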